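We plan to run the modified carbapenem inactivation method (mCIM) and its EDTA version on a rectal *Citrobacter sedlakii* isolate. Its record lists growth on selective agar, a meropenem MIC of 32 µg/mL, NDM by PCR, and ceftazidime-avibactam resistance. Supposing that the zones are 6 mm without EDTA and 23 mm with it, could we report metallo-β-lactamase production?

**Best answer:** Tests on thick, live suspensions can exaggerate weak enzymes and confuse injured cells with inhibited ones. That may be why this species can test positive in both tubes with only its chromosomal serine enzyme, SED-1.

That explanation, though, needs an otherwise susceptible isolate whose drug destruction depends on crowding. Yours resists meropenem at the ordinary MIC inoculum and carries a metallo-β-lactamase gene. Its ceftazidime-avibactam resistance fits as well.

With resistance and genotype both agreeing, the standard interpretation holds. A 6 mm zone is mCIM positive, and a 17 mm gain clears the 5 mm requirement. Report an NDM metallo-β-lactamase producer and follow your normal infection control procedure.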